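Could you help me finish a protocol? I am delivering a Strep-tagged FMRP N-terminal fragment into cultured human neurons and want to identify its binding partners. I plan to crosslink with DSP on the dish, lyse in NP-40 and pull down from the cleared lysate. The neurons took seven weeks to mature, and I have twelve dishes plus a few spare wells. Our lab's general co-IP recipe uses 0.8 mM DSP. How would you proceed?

I would drop to 10 µM, applied for half an hour at room temperature. Your recipe is nearly a hundred times stronger and risks leaving most of the fragment in the clearing pellet, whereas 1–10 µM should keep it extractable. Spend the spare wells on a no-DSP control and doses spanning 0.5–100 µM, as merely trying a half or a quarter of your recipe could miss the window. Blot pellet beside supernatant and use the highest dose that adds no insoluble bait. The range was worked out in just one cell line, but if you cannot run a pilot, stay with 10 µM.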